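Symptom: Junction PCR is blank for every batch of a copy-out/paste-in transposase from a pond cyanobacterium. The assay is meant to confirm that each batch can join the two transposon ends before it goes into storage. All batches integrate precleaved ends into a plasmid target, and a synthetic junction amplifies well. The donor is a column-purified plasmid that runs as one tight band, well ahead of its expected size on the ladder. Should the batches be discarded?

That fast-running band indicates supercoiled donor, which can hide end-joining activity even when the enzyme integrates well into supercoiled target. Keep the batches. Cut the donor once in its backbone, sparing both ends and their flanks, before adding protein. Cutting only afterward cannot create missing junctions. Repeat the assay on this linear DNA, alongside equal supercoiled donor and a no-protein control, and cut the supercoiled sample after stopping so both amplify comparably. Sequence any product. Only one enzyme is known to support this advice, so use the comparison to check yours.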